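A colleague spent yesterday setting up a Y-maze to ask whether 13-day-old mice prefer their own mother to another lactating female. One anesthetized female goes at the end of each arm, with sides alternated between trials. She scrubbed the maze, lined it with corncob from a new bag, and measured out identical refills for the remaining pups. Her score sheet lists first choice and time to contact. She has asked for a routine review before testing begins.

Every refill comes straight from a new bag, so the stem will smell nothing like home. Most pups this young may freeze on such a floor, and their mother's scent from one arm cannot be counted on to get them moving. A pup that stays in the stem makes no choice, leaving the preference estimate to rest on the boldest few.

She should remake the refills with 30 cc of soiled bedding from the tested litter's cage per 100 cc of clean corncob. The mixture must cover the stem and both arms equally, or the floor itself could steer the choice. After each pup, she should empty, clean and dry the maze, then lay more of that litter's mixture. Both females and the waiting pups need warmth, and immobility deserves its own column on the sheet.

The ratio comes from limited experience in ordinary cages, so she should check that most untreated pups leave the stem and reach a female. If they freeze, she should reconsider the bedding before allowing more time.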